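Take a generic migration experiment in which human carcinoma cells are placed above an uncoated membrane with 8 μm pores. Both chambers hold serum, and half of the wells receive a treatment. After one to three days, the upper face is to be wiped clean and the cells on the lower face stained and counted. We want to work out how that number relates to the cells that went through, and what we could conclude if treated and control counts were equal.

In such assays, cells cross and then drop into the lower well. Ignoring division and death, crossed = underside + floor + floating.

Staining measures only the first term. When a treatment weakens anchoring, more cells leave the underside, while new arrivals can replace them. Equal underside counts therefore do not imply equal totals or an inactive treatment.

The floor term must be measured separately. Remove the lower medium, which loses the floating term, fix with 70% ethanol, wash twice with PBS and count eight random fields at 100×. Compare both floor and underside between groups across three independent experiments.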